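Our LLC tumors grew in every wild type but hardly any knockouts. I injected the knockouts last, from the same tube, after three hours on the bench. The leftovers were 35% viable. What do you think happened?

Most likely the cells died on the bench, and the knockouts received too few healthy ones to establish tumors. At 35% viability they got at best around 40% of the intended live dose, and cells that still exclude dye after three hours may be in poor shape. Settling and clumping could have made the dosing less even too. A real genotype effect remains possible, but genotype and injection order are completely confounded, so this experiment can't tell you either way.

If you recorded the order, check whether the last wild types developed tumors later than the first, and whether the few knockout tumors were in the earliest injected. That pattern would support the explanation, though you need to repeat it regardless.

For the repeat, use new mice, because the first set may have been immunized by the dying cells. Harvest LLC in log phase, wash, and resuspend in cold PBS or HBSS at your usual dose, commonly 200,000 to a million cells in 100 µL. Keep the suspension on ice, mix gently before loading each syringe, and aim to finish within 30 to 45 minutes. Have the mice shaved and identified before you harvest, and prepare a second fresh batch if the session will run long. Alternate genotypes within each batch, ideally with someone else coding the animals, and use about ten per group. Count viability before the first mouse and after the last, aiming for above 90% at the start and little drop by the end.

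If the knockouts then grow tumors normally, it was the handling. If they still resist while the interleaved wild types take, check their background before crediting the gene. LLC is a C57BL/6 line, and an incompletely backcrossed strain can reject it, so littermate controls matter. Knockouts can also recognize the missing protein as foreign if LLC expresses it. With those excluded, you have a phenotype worth pursuing, and CD8 or NK depletion would be a sensible next experiment.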